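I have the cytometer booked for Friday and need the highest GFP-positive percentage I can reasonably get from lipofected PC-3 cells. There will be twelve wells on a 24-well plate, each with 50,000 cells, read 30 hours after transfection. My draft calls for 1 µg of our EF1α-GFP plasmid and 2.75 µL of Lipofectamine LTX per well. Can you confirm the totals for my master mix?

Make the mix with a tenth of that plasmid and all of that lipid. PC-3 responds strongly to foreign DNA, and your draft would leave only around 40% of cells positive. At 0.1 µg per well you can expect around 70%, a gain that is established for your materials and timing. Do not make up the difference with carrier DNA, as that may wipe out the advantage.

For twelve wells, combine 1.2 µg of plasmid with 33 µL of LTX, scaling both slightly for pipetting loss, and read at 30 hours as booked.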